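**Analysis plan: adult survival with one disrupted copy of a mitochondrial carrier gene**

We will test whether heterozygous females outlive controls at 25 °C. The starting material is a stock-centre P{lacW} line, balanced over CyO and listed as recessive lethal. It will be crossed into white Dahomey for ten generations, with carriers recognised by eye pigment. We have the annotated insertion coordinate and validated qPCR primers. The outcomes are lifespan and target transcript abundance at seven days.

**Line identity.** No line will enter the survival analysis as the mutant until its insertion is confirmed. A balanced chromosome can carry an unlisted second mini-white element that recombines away during backcrossing. If the intended insertion is paler, choosing dark eyes discards it, while pooling pigmented flies mixes genotypes. Both derivatives may be homozygous lethal, so lethality will not count as confirmation.

1. Each generation, we will compare eye colour in females of matched age. Every distinct shade, however faint, will found its own line.
2. After breeding, founders will undergo three PCRs: a transposon-to-gene junction, a transposon-internal fragment and a genomic control. The purchased stock and white Dahomey will be run alongside.
3. Only junction-positive lines qualify as mutant. An internal product without the junction identifies an insertion elsewhere, and that line will be retained as an additional control. If no line has the junction, we will begin again from the purchased stock.
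4. Because a positive founder may carry both elements, crossing will continue until carriers yield a single pigmented shade. The finished line will be genotyped again.

**Expression.** We will compare six biological replicates of heterozygotes with six of wild-type siblings, using ratio = 2^(−ΔΔCt) with a confidence interval. Halving is not required, since a real reduction may be about a quarter, or 0.4 cycles. Unchanged or increased expression will prompt a review of shade records and genotypes. A line lacking the allele can still differ from wild type.

**Survival.** Each line will be compared with its own white-eyed sisters by log-rank test, with median lifespans reported.

**Limitations.** These precautions rest on thin evidence, which establishes neither how often extra insertions occur nor that paler lines are usually correct. We will claim a single insertion only after copy-number measurement or mapping, because closely linked or similarly coloured elements can escape sorting.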